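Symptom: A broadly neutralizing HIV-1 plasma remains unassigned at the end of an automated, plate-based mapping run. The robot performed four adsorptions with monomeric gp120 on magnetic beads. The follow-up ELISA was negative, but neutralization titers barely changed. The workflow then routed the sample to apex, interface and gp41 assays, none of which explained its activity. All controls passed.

Possible cause: The routing skips the N332 glycan supersite, although as many as half of broad plasmas targeting it may resist monomer adsorption.

Remedy: Send every sample to single and double N332-supersite glycan knockouts, regardless of depletion. Doubles catch antibodies that fall back on adjacent glycans. Compare each mutant's ID50 with its parent's, and accept consistent drops in four or more pseudovirus backgrounds, preferably spanning subtypes, over the bead result.

Verification: Reports of this behavior vary between laboratories. Log adsorption and knockout outcomes together to learn how often your workflow misroutes samples.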